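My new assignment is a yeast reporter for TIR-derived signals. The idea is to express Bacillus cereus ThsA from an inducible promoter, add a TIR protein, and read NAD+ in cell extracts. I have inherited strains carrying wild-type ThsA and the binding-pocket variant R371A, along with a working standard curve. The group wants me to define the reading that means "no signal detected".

My first thought was to take that reading from R371A. But this assumes the SLOG domain only detects signal, when it seems also to act as a brake. In Nicotiana benthamiana, R371A consumes more NAD+ than unstimulated wild type. If that happens in yeast, my blank would already be switched on and real responses would be hidden. Picking another pocket residue could cause the same trouble.

Leaf behaviour may not carry over, so I need a direct check. I will induce wild type, R371A, catalytically dead N112A and empty vector without any TIR, then repeat with an active producer and its catalytic-glutamate mutant. The producer must leave NAD+ unchanged by itself. A short time course will set the harvest, and blots will let me match ThsA levels.

Extra depletion by R371A alone would mean gain of function, and adding N112A should erase it. If readings approach the assay floor, I will induce less before judging responsiveness. Either way, wild type with the dead producer will define "no signal detected".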